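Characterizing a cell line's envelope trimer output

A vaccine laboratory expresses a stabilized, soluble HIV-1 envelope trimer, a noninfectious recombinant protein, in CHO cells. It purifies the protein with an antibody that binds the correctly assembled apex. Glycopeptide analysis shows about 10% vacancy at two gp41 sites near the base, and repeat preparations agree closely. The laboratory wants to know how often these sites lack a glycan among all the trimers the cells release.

The true vacancy could be 30% or more. An apex antibody retains only the trimers it recognizes, and these can differ from the rest anywhere, including the base. Missing glycans may accompany folding defects that weaken binding, although this is unproven. Stabilization does not exclude the bias, and every replicate repeats it.

The measurement should therefore be made on trimer obtained by tag capture and size exclusion. Express a His-tagged construct in at least two independent productions and divide each harvest. Pass one portion over the antibody and the other over nickel resin. Separate the nickel eluate by size exclusion to remove monomers and dimers, and check the trimer on a native gel.

Analyze both portions identically, taking occupancy as glycosylated signal divided by glycosylated plus unglycosylated signal. Judge each site's difference against the variation between productions, since an average over sites conceals a few large shifts. Report the tag-purified values for secreted trimer, and state the route beside every number. Evidence on the size of this bias is limited, so no fixed correction can replace the comparison.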